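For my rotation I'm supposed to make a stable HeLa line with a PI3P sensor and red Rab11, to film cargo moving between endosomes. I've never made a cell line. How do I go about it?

I'd use lentivirus to make a pool of cells expressing low levels of EGFP-2xFYVE and mCherry-Rab11a, which takes about four to six weeks. Keep both low, because excess Rab11 alters recycling, while the sensor competes for PI3P and can swell endosomes and disperse the central Rab11 compartment you want to film. Even dim cells may be affected, and the safe level in HeLa is uncertain, so make the sensor doxycycline-inducible and induce it briefly. Choose a modest promoter such as PGK or UbC for Rab11, and different resistance markers. Ask whether the lab already has the vectors, and get biosafety approval and someone to supervise your first virus preparation.

Start with mycoplasma-free HeLa cells and run a kill curve. Typical doses are 1 to 2 µg/ml puromycin and 5 to 10 µg/ml blasticidin. Meanwhile, transfect the constructs transiently, separately and together, to check them. You should see green dots and rings, with red vesicles concentrated near the nucleus. Note whether adding the sensor scatters them.

Package each construct separately in HEK293T cells, collect the medium at 48 hours and filter it at 0.45 µm. Add several dilutions of Rab11 virus to HeLa cells with 8 µg/ml polybrene, and keep a well with roughly 20 to 30 percent positive cells, so most carry one copy. Start selection after 48 hours and continue until an uninfected control has died. Freeze some, repeat with the sensor, then induce, sort for dim double-positive cells, expand without doxycycline and freeze several vials.

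Before filming, compare EEA1 staining, Rab11 distribution and transferrin recycling with the parental and uninduced cells. Check that a 45 minute transferrin load reaches the Rab11 cluster, since release can stay normal without it. Enlarged endosomes or a scattered cluster mean you should reduce expression. If that fails, discuss using dim EGFP-Rab5 as the early endosome marker with your supervisor. An hour in 1 µM SAR405 should release the sensor from endosomes, confirming specificity. Use a spare dish, as it also scatters Rab11.

For movies, use glass-bottom dishes at 37°C, give a 2 to 5 minute pulse of Alexa Fluor 647 transferrin, and start at one frame every second or two with minimal light.

If virus isn't an option, piggyBac works well with ordinary transfection. If time is short, film dim, transiently transfected cells at 16 to 24 hours while the line grows, with the same Rab11 checks.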